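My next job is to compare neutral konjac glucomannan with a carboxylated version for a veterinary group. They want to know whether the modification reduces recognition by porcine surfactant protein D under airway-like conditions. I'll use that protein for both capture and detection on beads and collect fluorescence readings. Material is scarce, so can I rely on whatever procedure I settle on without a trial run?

What stands out is a calcium-dependent lectin facing a neutral polymer and its carboxylated partner. With human mannan-binding lectin and yeast mannan, carboxylation lowers sandwich signal, and moving from 5 to 30 or 100 mM calcium chloride partly restores it, for unsettled reasons. One buffer would miss such behaviour.

I can't assume it transfers. Capture with the porcine protein loses less signal on mannan oxidation, and calcium's effect on my pair is unknown.

The design I can adopt without a trial: both polymers at those three levels plus airway-like calcium, each level held through capture, washes and detection, each separately blanked, and compared below saturation. I can also commit now to not treating the smallest gap as the truest.

The concentration range does need trying. I'll begin at 100 to 0.78 ng/mL and go lower if readings sit at the ceiling. Whether a gap exists or moves must also be measured.

If it holds steady, I'll keep my working buffer. If it moves, I'll report the series as buffer-dependent. Either way, the group's answer will come from airway-like calcium.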